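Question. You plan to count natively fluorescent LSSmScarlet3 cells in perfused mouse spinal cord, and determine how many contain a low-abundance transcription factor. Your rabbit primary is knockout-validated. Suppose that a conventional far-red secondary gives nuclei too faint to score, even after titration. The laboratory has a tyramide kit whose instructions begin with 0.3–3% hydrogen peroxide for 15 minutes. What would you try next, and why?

Model answer. Antibody specificity is the customary doubt, but the knockout validation answers it. The real difficulty is that boosting one signal introduces a pretreatment to which the other is also exposed. A manufacturer's range describes what suits the kit, and even its bottom end may destroy something else in the sample.

Following these instructions would risk erasing the cells to be counted, or leaving only high expressers. Fifteen minutes in 0.3% peroxide at room temperature can abolish LSSmScarlet3 fluorescence, whatever its tolerance of acid or denaturants.

I would therefore try tyramide without the block. Perfusion removes much of the blood-derived background, and a section developed without HRP conjugate would reveal any remainder. Because the development buffer contains a little peroxide, of unknown effect, I would develop briefly and compare cell numbers and intensities before and after. If blocking proved essential, I would detect the reporter with a validated antibody raised in a species other than rabbit.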